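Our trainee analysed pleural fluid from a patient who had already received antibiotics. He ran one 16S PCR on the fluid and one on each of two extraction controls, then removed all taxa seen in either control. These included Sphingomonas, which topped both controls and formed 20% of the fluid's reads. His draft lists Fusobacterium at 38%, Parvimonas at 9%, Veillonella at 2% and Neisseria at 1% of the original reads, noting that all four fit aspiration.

Review: The draft claims more than the data support. Oral bacteria are also common reagent contaminants, and at a copy or so per reaction, or fewer, they can fall into the patient's tube alone. Neither a convincing clinical story nor absence from the controls authenticates them.

He should restore the deleted rows, since they show how large the background is. Next, he should split a control into about five portions before PCR to confirm that Sphingomonas reliably dominates. Of the five main contaminants in each control, the one with the greatest share in the fluid becomes the reference.

If that is Sphingomonas at 20%, Fusobacterium exceeds it and stands. The floor is 20% of the reference, or 4% of reads. Parvimonas falls between floor and reference, and can be described as likely while all controls remain free of it. Veillonella and Neisseria fall beneath the floor and should be withdrawn, although this does not prove them absent.

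Should no contaminant prove consistent and the load be low, he must amplify the fluid several times and retain only reproducible taxa that the controls leave unexplained.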